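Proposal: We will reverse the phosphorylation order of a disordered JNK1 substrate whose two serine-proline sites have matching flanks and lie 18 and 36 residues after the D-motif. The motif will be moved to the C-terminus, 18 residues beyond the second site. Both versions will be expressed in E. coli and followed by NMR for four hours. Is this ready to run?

Review: Not yet. The design treats separation from an anchor as though only its length counted. A chain has direction, however, and an enzyme gripping it may not reach both ways equally. Moving your motif puts both sites upstream, where JNK1 works very slowly, probably because the chain must double back. You risk two unfinished curves, and the original construct may have little order to reverse.

Downstream, between roughly 13 and 43 residues, spacing contributes little. Flanks and acceptor set the order, with serine ahead of threonine. Leave the motif in place and build one version with serine at 18 and threonine at 36, and another with only those acceptors exchanged. Clean reversal is still an inference, and other labs report mixed results, so measure k_fast/k_slow in both and confirm that each site approaches completion.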